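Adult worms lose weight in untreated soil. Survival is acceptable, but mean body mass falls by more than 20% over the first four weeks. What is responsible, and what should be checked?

Underfeeding is the likeliest cause, especially when worms move from a rich culture into lean soil. If food disappears between feeds, increase it from the usual 5 g of dried manure per ten Eisenia weekly. If it sits untouched, suspect the food itself (fresh, mouldy or from medicated animals) or the soil.

Dryness comes next, because worms lose water quickly. Squeezed soil should hold together without dripping, and pot weights should stay steady. Natural soils, especially clays, hold water tightly and can still be too dry at the usual 40 to 60% of holding capacity, so try 70 to 75%. Worms that regain weight overnight on wet filter paper were dehydrated. Also check that pH is roughly 5 to 7.5, temperature is near 20 °C, and gut contents were treated alike at both weighings.

To separate these, run two weeks with extra food, wetter soil and artificial soil as separate treatments. If all lose weight, replace the stock.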